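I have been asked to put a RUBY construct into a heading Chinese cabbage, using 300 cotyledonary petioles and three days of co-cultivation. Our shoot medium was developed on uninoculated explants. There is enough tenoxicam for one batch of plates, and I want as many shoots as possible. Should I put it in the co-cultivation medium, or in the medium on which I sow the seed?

What I am really choosing is whether to treat the tissue during a challenge or ahead of it. A treatment meant to soften a response may come too late if the response starts before the treatment has taken hold. Being present at the same time doesn't guarantee being useful.

Here the challenge is Agrobacterium, which can cost roughly 30–70% of the shoots, and tenoxicam dampens plant immunity. Defences probably have to be down before the dip, though that explanation is unproven. If I choose co-cultivation, I should expect no extra shoots, and I might write off a useful compound.

So it goes in the germination medium, at 50 µM, and in nothing afterwards. In Chinese cabbage that gives roughly a third more shoots, while dosing at co-cultivation or shoot induction gives no benefit. The evidence is thin, so I'll sow some seed with solvent alone for comparison. Infection also pushes the NAA optimum upward, which our medium doesn't allow for. I'll hold cytokinin steady, spread inoculated explants across our usual NAA and three higher levels, and count shoots at 25–30 days.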